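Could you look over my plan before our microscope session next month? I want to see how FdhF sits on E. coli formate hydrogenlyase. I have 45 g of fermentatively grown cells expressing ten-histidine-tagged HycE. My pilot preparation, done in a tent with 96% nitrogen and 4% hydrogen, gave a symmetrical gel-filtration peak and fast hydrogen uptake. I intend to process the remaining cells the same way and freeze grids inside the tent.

Formate hydrogenlyase purified under hydrogen stays highly active while losing essentially all its FdhF. Your peak shape and uptake rate therefore cannot tell you whether the subunit you want is there. Hydrogen is a substrate, and reducing the complex may loosen FdhF, although that explanation is unproven.

Keep the fermentative growth, but do everything from lysis to grid freezing in air. Start with 15 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Extract the membranes with 0.5% LMNG, then use 0.005% for nickel capture and gel filtration. Take the earlier of the two main species, since the later lacks HycC and HycD.

The evidence comes from one laboratory, so check before using more cells. Pool fractions where the 80 kDa band accompanies the Hyc subunits, confirm FdhF by mass spectrometry, and measure the yield. Expect it on only some particles. Air cuts hydrogen uptake roughly 20-fold, so report the structure as air-exposed and interpret the [NiFe] site and membrane junction cautiously.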